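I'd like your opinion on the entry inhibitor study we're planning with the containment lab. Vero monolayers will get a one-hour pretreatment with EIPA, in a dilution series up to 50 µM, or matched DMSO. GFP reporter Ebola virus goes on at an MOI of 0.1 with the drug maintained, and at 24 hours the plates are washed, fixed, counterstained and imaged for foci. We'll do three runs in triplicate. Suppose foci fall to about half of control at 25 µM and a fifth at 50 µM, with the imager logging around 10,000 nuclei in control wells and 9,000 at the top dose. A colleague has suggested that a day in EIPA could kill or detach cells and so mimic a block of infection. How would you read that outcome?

Cell loss could reduce foci, and EIPA can be toxic over a day, but the nuclear counts show how much it contributes. Explaining an 80% fall in foci would require losing roughly 80% of the cells, whereas only 10% are missing. Normalised to nuclei, infection at 50 µM is 0.20/0.90, or about 22% of control. Selective detachment of infected cells is conceivable at this low MOI, but it would require the drug to remove most of them within 24 hours while largely sparing their neighbours, and nothing here points to that.

Attached cells could also support replication or GFP expression less well. Because the drug is present throughout, foci alone cannot separate that from an entry block. Entry remains the likeliest target, since EIPA inhibits macropinocytosis, the main uptake route for Ebola virus.

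The outcome should be read as real, dose-dependent inhibition of infection, with a half-maximal effect near 25 µM and about 78% inhibition at 50 µM after correcting for cell number. Killing or detachment is far too slight to account for it. The result is consistent with blocked entry, and adding EIPA only after uptake would test that assignment directly.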